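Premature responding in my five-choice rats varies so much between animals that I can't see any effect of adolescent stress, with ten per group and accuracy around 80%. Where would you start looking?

I'd start by checking whether each rat is consistent from day to day. Large, stable differences in premature responding are normal in this task, and 80% accuracy suggests they have learned it. Your likeliest problem is power, since ten per group gives an 80% chance of detecting only a difference of about 1.3 standard deviations.

1. Plot each rat's last ten baseline sessions, and correlate its odd-day and even-day means. If the ranking holds, the spread reflects real individual differences. If it shuffles, pool more sessions, and if rates are still drifting, train longer.

2. Sort the same data by box, run time, body weight and litter. Clustering by box calls for a sensor check, while changes that track weight or reward collection latency suggest tightening the feeding routine. Balance boxes and run order across groups.

3. Analyze premature responses relative to trials started, including premature trials. I'd use a binomial mixed model with rat as a random effect, allowing for overdispersion and adding litter or cage where shared. Keep the high responders unless you find a technical fault.

4. Challenge the rats, because a well-practiced baseline can hide an effect. Assuming your intertrial interval is 5 seconds, run three sessions at 7 seconds, a week apart with baseline days between, and allow extra time to finish. If they learn to time the wait, mix 5, 7 and 9 seconds within a session. Make the group by interval interaction your planned test, and check omissions so that disengagement isn't mistaken for restraint.

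The first three need only your existing data, and the challenge is your best chance with these animals. If the groups still overlap, report the effect with its confidence interval, since a moderate effect may remain possible. For another cohort, plan on about 25 per group to detect 0.8 standard deviations, splitting littermates between stress and control.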